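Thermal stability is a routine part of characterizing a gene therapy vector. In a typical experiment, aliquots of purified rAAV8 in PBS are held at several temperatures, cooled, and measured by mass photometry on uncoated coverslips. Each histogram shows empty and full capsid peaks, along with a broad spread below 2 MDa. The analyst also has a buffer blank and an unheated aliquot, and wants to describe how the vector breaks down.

First establish whether the broad counts represent material at all. Capsids that repeatedly touch and leave glass appear to generate false low-mass events, which a capsid-free blank cannot reproduce. Subtracting the unheated aliquot also fails. Above roughly 60°C, capsids containing VP1/VP2 stick and the background falls, whereas VP3-only capsids keep unbinding and look more fragmented.

Plot every histogram with its negative masses. In mirrored capsid windows, calculate U = unbinding/(binding + unbinding). Values near 0.5 mean reversible contact, and values near zero mean sticking. If counts from 0 to 2 MDa and from −2 to 0 MDa both follow U, suspect background, but do not subtract one from the other. The mechanism is inferred, so report fragments only if sedimentation velocity at 230 and 260 nm confirms slower species.

Heat can also release real DNA, so test peaks near 0.7–1 MDa with nuclease. Finally, preferential loss of full capsids raises empty/(empty + full). Before calling a rise genome ejection, use verified empty-free material or track both populations against an internal standard.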